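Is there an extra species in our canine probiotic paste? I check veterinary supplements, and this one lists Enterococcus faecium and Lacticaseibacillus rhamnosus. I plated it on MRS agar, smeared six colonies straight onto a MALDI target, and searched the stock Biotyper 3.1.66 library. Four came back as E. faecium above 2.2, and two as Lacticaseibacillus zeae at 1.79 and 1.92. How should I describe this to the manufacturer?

Run an L. rhamnosus-specific PCR on those two isolates before you write to anyone. With direct smears and that library, a probiotic isolate called L. zeae at 1.7–2.0 is most likely L. rhamnosus.

You might expect L. rhamnosus to match itself, since it has thirteen reference spectra, and so suspect L. casei, a closer relative of L. zeae with only one. But having many entries does not ensure that any will be the best match for your strain.

1. Read the ranked matches. A near tie between L. casei and L. zeae well above 2.0 would tentatively favor L. casei, but your scores are too low for that.
2. Respot with 70% formic acid, which may improve the spectra.
3. For the PCR, choose primers known to exclude L. zeae and L. casei. Use L. rhamnosus as the positive control, with L. zeae, L. casei and L. paracasei as negatives.
4. If the DNA is amplifiable but tests negative, try L. casei and L. paracasei assays, followed by housekeeping gene or genome sequencing.
5. Confirm any positive with an independent assay. Sequencing 16S can support L. rhamnosus, although it separates L. casei from L. zeae poorly.
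6. Compare with the label. Yours lists L. rhamnosus, which supports the assignment.

If L. rhamnosus still has not appeared, six colonies are too few to call it absent. For 95% detection of a species forming a fraction p of colonies, you need ln(0.05)/ln(1−p) random picks, or 29 when p is 0.1. Also run PCR on pooled plate growth and on the paste. A positive only in the paste suggests scarce or nonculturable cells.

The evidence for this miscall is limited and may not extend to veterinary strains, so rename your isolates only after confirmation.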